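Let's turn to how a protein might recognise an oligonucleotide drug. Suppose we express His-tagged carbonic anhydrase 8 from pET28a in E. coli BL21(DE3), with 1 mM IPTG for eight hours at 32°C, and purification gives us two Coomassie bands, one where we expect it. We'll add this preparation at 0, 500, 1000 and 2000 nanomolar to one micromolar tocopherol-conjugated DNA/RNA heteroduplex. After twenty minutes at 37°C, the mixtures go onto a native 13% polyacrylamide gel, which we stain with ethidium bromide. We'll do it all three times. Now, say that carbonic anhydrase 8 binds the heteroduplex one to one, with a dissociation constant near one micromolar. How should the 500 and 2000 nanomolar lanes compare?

Because the heteroduplex concentration is close to the dissociation constant, we must allow for protein being used up by binding. Working in micromolar, with total protein P and complex x, we solve (P − x)(1 − x) = x. This gives about 22% of the heteroduplex bound at 500 nanomolar and 59% at 2000.

We might hesitate over the second Coomassie band, since it means some of our measured protein may not be carbonic anhydrase 8. Yet every lane receives the same preparation. Even if only half were the right protein, we would get about 12% and 38% bound, which preserves the comparison. Some complex may also separate during the run and smear, so the free band is our better guide.

We should therefore see a clearly stronger shift at 2000 nanomolar, with roughly two and a half to three times as much complex. At the nominal concentrations, its free heteroduplex band will be about half as bright as at 500, and neither lane will be fully shifted.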